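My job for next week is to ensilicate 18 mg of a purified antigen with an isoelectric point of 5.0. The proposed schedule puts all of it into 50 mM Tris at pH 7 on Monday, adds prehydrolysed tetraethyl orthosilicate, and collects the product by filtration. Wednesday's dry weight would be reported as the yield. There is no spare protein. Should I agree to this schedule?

A dry weight comes from whatever the filter catches, silica included, so it won't tell me how much antigen I have. There may also be nothing to weigh, because an acidic protein in Tris can pass almost entirely into the flask. Weak attraction to negatively charged silica might explain that, but I can't predict failure from an isoelectric point alone.

Magnesium wouldn't reassure me, since it can build up precipitate with most of the protein still outside it. The alternative I want is 50 mM glycine at pH 7.4, which can give nearly complete capture.

I can afford 4 mg for duplicate 1 mL reactions in both buffers, alongside blanks without protein. I'll add precursor at 1:50, read the pH, and wait an hour. Then I'll spin at 14,500 × g, wash with 200 µL of water, and measure protein in both liquids using matched standards.

I'll give Monday to this comparison. The remaining 14 mg waits until I have a condition that captures the antigen, filters properly and returns it intact.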